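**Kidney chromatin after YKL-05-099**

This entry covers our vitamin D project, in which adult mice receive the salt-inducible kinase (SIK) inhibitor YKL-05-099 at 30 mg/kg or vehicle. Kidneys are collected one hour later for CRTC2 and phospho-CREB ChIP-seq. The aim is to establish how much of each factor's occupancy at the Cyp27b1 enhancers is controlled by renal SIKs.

1. **Measure serum parathyroid hormone (PTH) first.** The pathway predicts mainly CRTC2 recruitment, but this drug can raise PTH, with a phospho-CREB response as large as an injection of hormone gives. Labs disagree about the rise, so check at 0.5, 1, 3, 6 and 24 hours. Include FGF23, which may suppress later expression.

2. **Add SK-124 and its own vehicle.** An unrelated inhibitor separates the two routes, provided that it recruits CRTC2 and leaves PTH flat in your mice.

3. **Harvest a PTH-injected group at 30 minutes.** Its phospho-CREB signal at these enhancers can be gone by 60.

4. **Divide treated by vehicle normalized read density at each enhancer.** Look at raw counts too, because low baselines inflate ratios.

5. **Assign each effect.** Changes common to both inhibitors are probably on-target. Those confined to PTH and the PTH-raising drug are probably hormonal.

6. **Repeat with PTH signaling blocked.** Potency or off-target activity could also explain a difference between compounds. Hormonal effects should vanish under blockade, while direct ones remain.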